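A virologist would naturally assume that if mutations stop HIV integrase binding RNA, and the particles mature badly, maturation needs that binding. But the same residues also bind a host protein, INI1. The mutants lose both partners, so the defect shows only that the shared surface matters.

A modeler may likewise shuffle a trained neural network's connection strengths and blame its collapse on lost learning. Yet shuffling can also leave busy neurons short of inhibition, probably destabilizing activity. An untrained network with the right overall balance of excitation and inhibition can perform nearly as well as the trained one.

In both, an intervention takes away two things, and one receives all the credit.

**Exercise**

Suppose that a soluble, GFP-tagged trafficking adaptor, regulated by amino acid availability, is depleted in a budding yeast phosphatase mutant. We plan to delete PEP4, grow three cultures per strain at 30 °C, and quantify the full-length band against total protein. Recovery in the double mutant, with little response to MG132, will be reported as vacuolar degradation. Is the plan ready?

**Solution**

The deletion corresponds to the integrase mutations or the shuffle, and digestion of the adaptor to the function under test. The counterpart of INI1 binding or network stability may be nutrient signaling. A vacuole that stops recycling amino acids could alter TORC1 activity and remove a phosphorylation that triggers degradation elsewhere. That mechanism is untested, but any indirect rescue would inflate the vacuole's role.

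The plan needs more, because PEP4 deletion can bring back nearly normal levels of a protein that remains cytoplasmic. Image wild type, both single mutants and the double mutant with the vacuolar stain CMAC. Where Pep4 is present, look for luminal fluorescence and free GFP near 27 kDa. Compare band mobility before and after phosphatase treatment for signs of reduced phosphorylation. If the recovered adaptor is cytoplasmic, report that its loss depends on Pep4, possibly indirectly, and leave the site unresolved.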